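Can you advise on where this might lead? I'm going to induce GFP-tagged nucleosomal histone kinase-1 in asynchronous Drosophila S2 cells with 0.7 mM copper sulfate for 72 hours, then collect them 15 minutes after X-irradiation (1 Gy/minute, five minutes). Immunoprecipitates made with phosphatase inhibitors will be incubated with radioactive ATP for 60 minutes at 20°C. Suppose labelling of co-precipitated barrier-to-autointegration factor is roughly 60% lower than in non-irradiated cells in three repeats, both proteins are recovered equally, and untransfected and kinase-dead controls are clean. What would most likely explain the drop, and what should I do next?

If I imagine wrongly concluding that irradiation inhibits NHK-1, the step I would suspect is using co-precipitated BAF as the substrate. Radioactive phosphate can only enter empty sites, and the phosphatase inhibitors preserve whatever was added in the cell. More heavily phosphorylated BAF would therefore label less, despite equal recovery and clean controls, especially if the 60-minute reaction reaches a plateau. For that to explain the result, though, irradiation would have to remove about 60% of the available sites within 20 minutes, in cells that have already overexpressed the kinase for days, without changing how much BAF stays bound. I cannot exclude that, but it requires more than a simple fall in activity does. A plateau by itself would tend to hide slower catalysis.

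I also wonder about the cell cycle, since a 5 Gy dose can quickly block mitotic entry and NHK-1 is regulated in mitosis. But only a few percent of asynchronous S2 cells are mitotic. At roughly 4%, they would need over thirty times the activity of interphase cells to supply 60% of the signal, and nearly all would have to leave mitosis before harvest. That seems unlikely. Copper exposure is shared by both samples, and the kinase-dead control argues against a contaminating kinase doing the labelling.

I think the likeliest explanation is that DNA damage signalling rapidly lowers NHK-1 activity towards BAF, through a modification or bound regulator that survives immunoprecipitation. I would next assay the precipitates with excess recombinant BAF over a short, linear time course, and compare the starting phosphorylation of endogenous BAF on a Phos-tag gel. If the drop persists with fresh substrate, I would deplete Mnk/Chk2, ATM and ATR to see which is required, then test whether phosphatase treatment restores activity and map damage-induced sites on NHK-1.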